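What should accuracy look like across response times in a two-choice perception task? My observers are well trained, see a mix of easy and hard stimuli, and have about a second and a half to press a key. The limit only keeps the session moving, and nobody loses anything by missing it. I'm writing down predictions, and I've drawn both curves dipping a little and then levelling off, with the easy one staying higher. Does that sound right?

**Best answer:** I'd draw both peaking early, then sinking gradually to about chance at the limit, so the easy curve drops further. Even a harmless time limit, once learned, can make observers settle for less and less evidence. They nearly always answer in time, but their final answers are close to guesses. Your plateaus assume their standard never changes.

Results across labs are mixed, so test this. Look for rare omissions, a steep fall and near-50% fitted accuracy at the limit itself, all together. Don't use the slowest bin as the endpoint, because earlier responses inflate it.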